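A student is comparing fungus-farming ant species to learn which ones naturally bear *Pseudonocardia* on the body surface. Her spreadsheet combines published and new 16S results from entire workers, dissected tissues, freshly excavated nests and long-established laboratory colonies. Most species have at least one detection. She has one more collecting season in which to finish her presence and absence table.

**1. The usual approach counts any detection as presence. Why does this overstate the host range?**

Captive ants can gain cuticular Actinobacteria, including *Pseudonocardia*, that wild members of their species lack. The bacteria really live on them, so clean blanks and high counts offer no protection. Long retention of native strains in *Acromyrmex* does not establish retention elsewhere. Entire workers mislead even when freshly caught, because several lineages house *Pseudonocardia* in the gut, and a 97% 16S match cannot tell the two locations apart.

**2. How should she build the table?**

She should define three characters: cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria. Blooms and glands alone do not identify the genus. From several colonies per species, she should preserve foragers and newly emerged workers on collection, since age affects abundance, and then sequence propleural plates and guts separately without culturing. Each published record needs checking for captivity time, tissue, method and colony replication.

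The decisive rule is that only field cuticles determine the cuticular score. Consistent positives mean present. Adequately sampled negatives mean absent, and conflicting captive positives are reported as probable laboratory acquisition. Captive or whole-ant evidence alone means unknown.

**3. How can she tell how firm her scores are?**

She should compare traces with blanks and known wild carriers, remembering that Actinobacteria are usually below 25% of field reads. With reliable detection, zero positives in n independent colonies gives a 95% upper prevalence limit of 1 − 0.05^(1/n), or about 26% for ten. She should tighten her criteria to see whether contradictions disappear, use both rarefied and unrarefied counts, and code sporadic carriers both ways. Her absences cover only the populations and body sites examined. Evidence for acquisition rests on few colonies from one region, so she should test it by sampling the same colonies before and after captivity.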